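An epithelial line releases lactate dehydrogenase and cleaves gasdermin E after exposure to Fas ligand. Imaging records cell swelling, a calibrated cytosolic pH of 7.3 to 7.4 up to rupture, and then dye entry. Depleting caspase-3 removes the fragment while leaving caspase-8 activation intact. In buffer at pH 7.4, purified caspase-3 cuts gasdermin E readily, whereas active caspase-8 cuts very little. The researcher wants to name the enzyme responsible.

**1. When can standard buffer understate the role of caspase-8?**

It can do so when cells acidify. On limited evidence, caspase-8 cuts the shared Asp270 site markedly better at pH 6.5 and may then bypass caspase-3.

**2. Does that concern apply here?**

It does not. The cytosol stays at pH 7.3 to 7.4, so the buffer already matches the cells.

**3. What should the researcher report?**

She should report that caspase-3 cleaves gasdermin E under this stimulus at about pH 7.4, with caspase-8 acting upstream. No acidic series is needed.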